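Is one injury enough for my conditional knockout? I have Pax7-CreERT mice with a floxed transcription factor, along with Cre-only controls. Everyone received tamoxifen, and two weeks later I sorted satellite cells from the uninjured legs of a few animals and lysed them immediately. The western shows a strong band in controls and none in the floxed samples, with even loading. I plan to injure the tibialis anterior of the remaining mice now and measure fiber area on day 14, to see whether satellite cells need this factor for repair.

Best answer: Day-14 fibers are built by the descendants of satellite cells that were resting when you injured the muscle, so their size partly reflects the proteins those cells started with. Cre removes DNA and leaves existing protein alone. A long-lived protein such as CaMKII may remain in quiescent cells three months after tamoxifen, supporting repair and making the gene look dispensable. For such a target, you would injure once to dilute the protein, allow eight weeks of regeneration, confirm loss by western blot, and measure after a second injury.

Your blot settles that question. You took cells straight from uninjured muscle, with no chance to dilute anything by dividing in culture, and the protein was already gone. Your mice will begin repair without it in their satellite cells.

Go ahead with one injury. Treat both genotypes identically, harvest on day 14, measure whole sections, and compare one mean per mouse. An extra round would cost two months and complicate interpretation, because defects from the first repair could carry into the second.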